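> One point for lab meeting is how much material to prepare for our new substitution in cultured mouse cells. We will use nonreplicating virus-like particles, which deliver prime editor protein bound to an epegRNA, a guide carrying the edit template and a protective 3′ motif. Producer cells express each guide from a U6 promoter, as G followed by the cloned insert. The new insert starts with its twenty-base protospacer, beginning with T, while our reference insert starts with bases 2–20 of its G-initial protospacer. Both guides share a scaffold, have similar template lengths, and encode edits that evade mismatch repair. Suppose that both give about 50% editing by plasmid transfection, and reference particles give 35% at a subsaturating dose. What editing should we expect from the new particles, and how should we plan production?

Equal plasmid editing invites a forecast of 35% for the new particles. That holds only if the guides perform equally when editor is scarce and short-lived. Transfection supplies editor and guide for days, so two reactions with different rates can reach the same plateau. A subsaturating particle dose is much more likely to expose a rate difference.

Mismatch repair is an unlikely source of one, since both edits evade it. The shared scaffold, protective motif and similar template lengths give little reason to expect different packaging or decay. Poor U6 initiation at T also drops out, because both transcripts start with the supplied G.

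That G does different things in the two guides, however. In the reference it restores base 1, giving a matched twenty-base spacer. In the new guide it precedes a complete protospacer, giving twenty-one bases with an extra, possibly unpaired, nucleotide at the 5′ end.

Such an addition is usually tolerated under sustained expression. From general knowledge of Cas9, rather than from these data, short 5′ extensions can nevertheless disturb the distal end of the guide–DNA hybrid and slow cleavage by the RuvC domain. That is the domain a prime editor uses to nick. The plasmid result cannot exclude this penalty, and the particles cannot replace editor that decays before acting.

The best forecast is therefore below 35% at the same dose. Something near 20% is a planning guess, with moderate confidence in the direction and little in the size. Simply making more particles might compensate, but would spend material on a defect that is cheap to remove. Replacing the initial T with G restores the normal length, at the cost of a mismatch at the position where Cas9 generally tolerates one best.

Reclone the insert as bases 2–20, and compare small batches of both versions with the reference at a matched subsaturating dose. Size the full production from the better version's measured potency, expecting the shortened guide to come closer to 35%.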